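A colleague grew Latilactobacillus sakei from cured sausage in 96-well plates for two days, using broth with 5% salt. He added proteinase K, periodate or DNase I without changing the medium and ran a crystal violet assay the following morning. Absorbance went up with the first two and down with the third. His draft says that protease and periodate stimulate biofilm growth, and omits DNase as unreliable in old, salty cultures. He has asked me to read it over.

The draft treats extra dye as extra growth and discards its best clue. Protease and periodate can intensify staining without adding cells, possibly by loosening a layer that stays put. DNase can work in salty spent broth, so DNA may well be this two-day film's scaffold. He should restore that result and calculate blank-corrected treated absorbance over blank-corrected control absorbance, with buffers fully matched. Because loosening remains a hypothesis, he should also count attached cells. Unchanged or lower counts in the darker treatments would point to altered dye uptake.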